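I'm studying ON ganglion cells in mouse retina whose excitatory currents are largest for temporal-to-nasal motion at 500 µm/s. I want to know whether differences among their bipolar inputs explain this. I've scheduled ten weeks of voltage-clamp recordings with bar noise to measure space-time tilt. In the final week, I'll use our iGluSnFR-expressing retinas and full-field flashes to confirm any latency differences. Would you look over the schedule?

Give most of those weeks to imaging, and use it to measure each input's full space-time receptive field. Both of your planned experiments look for timing differences. Yet size, orientation or surround differences can make kinetically identical inputs nearly as effective. Whole-cell currents pool those features away, and uniform flashes cannot measure field shape.

1. Confirm the preferred direction, then sample iGluSnFR signals throughout the dendrites. Avoid lumping neighboring terminals, which broadens the apparent field.

2. Run noise made of independent black or white bars, about 20 µm wide, at right angles to the temporal-nasal axis. Let a pilot set the frame duration between 20 and 200 ms. Include further orientations to detect elongation, and stop when split-half estimates converge.

3. Bin each terminal's average response to bar onset at 20 ms for every position. Measure central kinetics and, at peak time, center width at half maximum. Use the flanking positions for surround amplitude, spread and delay.

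4. Model each measurement as a function of temporal-nasal position, nesting cells within animals.

5. Compare with flashes and sweeping bars. A kinetic explanation puts slow inputs temporally and fast ones nasally. A size explanation puts larger fields nasally, with the same flash kinetics but longer motion responses, so opposite duration trends can serve the same preference. An orientation explanation has long axes across the motion temporally and along it nasally. Surround trends can take either sign. Flag terminals that are themselves directional.

6. Predict unused motion trials, at 500 µm/s and at slower and faster speeds, from the sum of fitted inputs. Use ΣR(θ)cos(θ)/ΣR(θ), where R is peak amplitude at angle θ from preferred. Remove the variation in each property separately and record the drop.

This reasoning comes from optimized simulations, so let your pilot show whether such gradients are resolvable through imaging noise. Keep some patching time for inhibition, which glutamate imaging cannot rule out.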